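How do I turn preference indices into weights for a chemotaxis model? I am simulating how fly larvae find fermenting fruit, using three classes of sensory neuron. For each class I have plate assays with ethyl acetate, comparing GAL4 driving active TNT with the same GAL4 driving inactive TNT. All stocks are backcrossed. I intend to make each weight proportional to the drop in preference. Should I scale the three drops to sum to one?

Hold off on scaling, because each drop may include something unrelated to those neurons. Larvae carrying active UAS-TNT can be less attracted even without GAL4, despite backcrossing and at a dose that saturates the wild-type response. A shared deficit would make your weights look too equal and could give weight to an irrelevant class.

Get better inputs first:

1. Cross each TNT line to the background strain.
2. Run a dilution series on these larvae and your inactive driver crosses. Settle on the lowest dose that attracts them all robustly and about equally.
3. Assay all genotypes together at that dose.
4. Count a class as contributing only if its silenced larvae score significantly below both the inactive driver cross and active TNT alone.
5. Calculate its drop as (driver with inactive − driver with active) − (inactive alone − active alone), and carry the confidence interval into the simulation.

You cannot borrow a correction factor, since the evidence covers just one odorant and assay. Also keep the model to your tested concentration, because other doses may use other pathways.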